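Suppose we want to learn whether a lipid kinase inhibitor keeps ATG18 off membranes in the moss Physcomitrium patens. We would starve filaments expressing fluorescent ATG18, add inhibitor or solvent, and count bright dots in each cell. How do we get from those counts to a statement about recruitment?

A dot is counted when enough tagged molecules gather in one place to outshine their surroundings. Everything else contributes to the background, whether it is dissolved or thinly spread on membranes. Dot counts therefore need not track the bound amount. In starved Arabidopsis roots exposed to phenylarsine oxide, tagged ATG18a forms far fewer dots and looks cytosolic, yet some still sediments with crude membranes. Whether moss does this has to be measured, and the procedure follows from what the images leave unknown.

First, and above all, we need a measure that does not depend on clustering. Lyse identically treated moss, clear it twice at 1,600 × g for 15 minutes, and centrifuge at 137,000 × g for 20 minutes. Blot the supernatant and pellet for ATG18 and for membrane and soluble markers, such as a PIP aquaporin and UGPase.

Second, a weaker pellet band could simply reflect less protein in the cell. We therefore blot the lysate as well.

Third, sedimenting does not require a membrane. Add 1% Triton X-100 to half of each lysate before the final spin and verify that the membrane marker is freed. ATG18 that stays behind cannot count as recruited.

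Fourth, binding might be unrelated to autophagy. Compare fed and starved moss, each with and without inhibitor. A starvation-dependent, detergent-releasable signal in treated moss supports association with some membrane, without identifying which.

Fifth, ATG18's location does not tell us whether ATG8 is lipidated. Blot pellets for ATG8 from a 13% gel containing 6 M urea, with an atg5 null to assign the band. Start at 30 minutes of starvation, since in Arabidopsis degradation weakens that band by 3 hours.

The decision follows. If dots and pelleted ATG18 decline together at constant total, we infer impaired recruitment or retention. If they part ways, we present both beside the lipidation result and assign no blocked step.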